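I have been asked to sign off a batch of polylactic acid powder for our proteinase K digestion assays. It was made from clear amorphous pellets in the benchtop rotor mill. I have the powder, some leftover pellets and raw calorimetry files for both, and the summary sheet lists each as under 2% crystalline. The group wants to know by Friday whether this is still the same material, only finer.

Most people would match the crystallinities and sign. But grinding can turn mobile amorphous PET into a rigid, less digestible form without adding crystals, and my polymer might behave similarly. Only mobile material contributes to the glass-transition heat-capacity step, so I'll measure its height, ΔCp, on calibrated first heatings of powder and pellets. Dividing by fully amorphous polylactic acid's ΔCp gives the mobile fraction. Subtracting that and crystallinity from one gives the rigid fraction. If mobile falls and rigid rises beyond uncertainty, I won't sign. Since I'm extrapolating from PET, I'll also digest size-matched cold-milled and uncooled powders.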